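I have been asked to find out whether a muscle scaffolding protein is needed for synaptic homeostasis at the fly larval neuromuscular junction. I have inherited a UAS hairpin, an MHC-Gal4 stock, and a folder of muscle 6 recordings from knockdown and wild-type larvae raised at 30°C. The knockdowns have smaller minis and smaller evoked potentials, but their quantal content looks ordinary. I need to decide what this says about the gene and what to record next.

My first need is a driver control. Muscle Gal4 at this temperature can cut quantal size by a third or so, with release rising by about half to cover it. The small minis might therefore belong to the driver, and the ordinary quantal content might mean that compensation has been lost. Demanding a difference from both wild type and driver would hide exactly that outcome.

1. I will rear four groups side by side at both 30°C and 25°C: wild type, the heterozygous driver with a neutral hairpin, the hairpin alone, and the knockdown.
2. For every junction, I will divide mean EPSP by mean mEPSP to get quantal content.
3. I will compare driver with wild type first, to see how much compensation is already under way.
4. I will test the knockdown against the driver group. Separately, comparing hairpin alone with wild type will check for leak or insertion effects.
5. I will divide the knockdown's quantal size and content by the driver values, giving m and q. If m falls, q near 1/m with a preserved EPSP means full compensation. A q between 1 and 1/m means partial compensation, and q at or below 1 means nothing extra.
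6. If m stays near 1 while release slips toward wild type, I will consider both lost compensation and reduced baseline release.
7. I will see whether any failure persists at 25°C, since heat plus weakened receptors can stop compensation without any homeostasis gene being involved. Cooling weakens Gal4, so I must confirm knockdown there.
8. Before claiming a defect, I will show that a comparable receptor impairment is compensated in my conditions. I will also measure input resistance and count boutons, as heat can lower both.

The evidence behind these expectations comes from one laboratory and does not include RNAi, so my own controls must establish the offset and the temperature limit.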